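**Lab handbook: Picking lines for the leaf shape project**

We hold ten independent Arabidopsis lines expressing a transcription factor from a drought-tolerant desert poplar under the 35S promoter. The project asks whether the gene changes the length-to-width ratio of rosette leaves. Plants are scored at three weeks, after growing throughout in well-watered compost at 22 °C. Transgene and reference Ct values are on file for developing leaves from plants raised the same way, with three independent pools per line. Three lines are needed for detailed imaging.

1. Compare the conditions behind the qPCR data with those used for scoring. This matters in tolerance assays, because an applied stress can deplete a 35S-driven transcript and conceal the gene's benefit. Such assays need expression measured with and without treatment. Here the plants are never stressed, whatever the donor tree's habitat, so the existing data are the right basis for choosing.

2. Subtract the mean reference Ct from the transgene Ct for each pool. This gives ΔCt and corrects for differences in cDNA input.

3. Average the pools for each line and inspect their spread, since a gap smaller than the replicate variation is a poor reason to prefer one line.

4. Take the three lines with the lowest ΔCt, which are the strongest expressers. No additional treatment or RNA harvest is needed.

5. Grow them beside wild type in randomized positions and image the same numbered leaf on each plant. A shape change shared by independent lines is unlikely to come from one insertion site.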